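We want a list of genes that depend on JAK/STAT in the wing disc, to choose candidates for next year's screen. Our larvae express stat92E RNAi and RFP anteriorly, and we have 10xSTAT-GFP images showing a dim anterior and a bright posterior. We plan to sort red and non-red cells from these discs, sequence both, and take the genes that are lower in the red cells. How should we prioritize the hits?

Fix the comparison before you sequence, because that bright posterior is likely to be brighter than normal. JAK/STAT restrains expression of its secreted ligand, Unpaired. Your depleted cells overproduce it, and posterior cells can respond strongly enough to change identity. Your list would mix genes lost anteriorly with genes induced posteriorly, on top of ordinary compartment differences.

1. Make dominant-negative Dome your main inhibitor. This is the most valuable change. Having no intracellular domain, it binds Upd without signalling and keeps it from the neighbours. Switching to dome RNAi would still let ligand escape. The trap may give a gentler block, so check the reporter.

2. Collect driver-only discs in parallel. For both imaging and sequencing, compare anterior with control anterior and posterior with control posterior. There is no established fold increase or range that you could use as a correction.

3. Follow upd by in situ hybridization from early to late third instar. Its broad distal pattern should resolve into five hinge spots in controls, but remain stronger and unresolved under RNAi. See also whether stat92E mutant clones keep expressing it in the pouch. Neither result would prove direct repression.

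4. Examine the posterior for loss of mirror and ectopic Nubbin. Either warns that your proposed reference cells have changed fate.

5. Test the cause by comparing dome RNAi with and without the trap. The hairpin must recognize the intracellular region, or it will silence the trap as well. Ectopic wings should vanish if free ligand drives them. Support for this rescue rests on wing fate, so record GFP yourself. Do not count on removing Wingless to suppress them.

6. Do not use posterior inhibition as a reciprocal control. Those cells need the pathway to offset Engrailed's effects on survival and cycling. Expect their relative area to fall by well over half, with only partial recovery from dIAP1 or Cyclin A.

Then give priority to genes that fall against control anterior cells with both the trap and RNAi.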